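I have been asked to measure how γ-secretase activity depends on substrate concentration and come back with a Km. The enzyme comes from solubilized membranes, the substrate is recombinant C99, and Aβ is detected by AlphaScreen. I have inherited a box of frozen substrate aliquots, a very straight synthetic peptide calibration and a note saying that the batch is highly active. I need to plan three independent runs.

Each run has to begin with its own C99 purification, with reactions starting as soon as I have neutralized and quantified the eluate. That means booking three purifications and preincubating the membranes while each column runs.

The box is tempting, but what does "highly active" tell me? Frozen C99 can perform well at saturation while the bottom of the curve lags or jumps, particularly after more than a week at −80°C. I need that region for Km. The suspected cause is aggregated Aβ holding donor and acceptor beads together, which matters most when there is little product. Synthetic peptide does not behave that way, so the straight calibration cannot reassure me.

I will therefore read promptly and make serial dilutions of actual low-substrate reactions, using standards with matching C99. Halving the sample should halve the calculated Aβ. If no range behaves that way, I will purify again, since replication cannot remove bias. Only then will I fit v = Vmax[S]/(Km + [S]).

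The evidence about storage is only qualitative. The inherited aliquots might work, but they would have to pass that same test first.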